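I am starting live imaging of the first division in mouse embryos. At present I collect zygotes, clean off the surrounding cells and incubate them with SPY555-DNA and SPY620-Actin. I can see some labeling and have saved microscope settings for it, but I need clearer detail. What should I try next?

Dissolve the zona pellucida before adding the dyes. Small as they are, labeling is reportedly much stronger after removal, whereas raising dye concentration or laser power risks disturbing mitosis. Watch the zygotes in acid Tyrode's, retrieve them as soon as the coat vanishes, wash immediately and gently through several KSOM drops, and then stain.

Reset your exposures on these embryos, as the saved settings may saturate them. The evidence is qualitative and comes from a single laboratory, so confirm the improvement beside intact siblings under the same unsaturated settings.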